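A mouse watches other mice receive a shock whenever a tone sounds, and afterwards learns to fear that tone more readily itself. In one common strain, however, observers housed alone from the day before watching freeze less in their own training than observers kept with cagemates. The reason is unknown.

The tone and shock are the same for all of them. An experiment on something alive effectively begins before the subject reaches the apparatus, and the result can reflect that earlier period.

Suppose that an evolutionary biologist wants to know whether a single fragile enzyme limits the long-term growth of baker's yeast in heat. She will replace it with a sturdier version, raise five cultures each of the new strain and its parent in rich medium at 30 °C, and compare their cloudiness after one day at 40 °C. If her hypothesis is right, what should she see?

Her subjects, too, reach the test fresh from somewhere else, and may bring its influence along. The starter flask is their home cage, and the hot incubator their training chamber. No common mechanism is implied, and mice cannot tell us which way yeast will err. That comes from limited experience with yeast itself: the strains may look alike, possibly because both still use components made in the cool. She could abandon a correct hypothesis.

The remedy also differs. Mice should keep their familiar housing, whereas these cells need generations away from their old conditions, because improved heat tolerance can remain undetectable for a day or two. She should keep all ten cultures at 40 °C, measure them every 24 hours, and dilute each into fresh medium to an optical density (OD600) of 0.1. After about seven rounds, or more if the readings are still moving, she can compare the stable daily densities. A real advantage should recur across consecutive days and independent cultures.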